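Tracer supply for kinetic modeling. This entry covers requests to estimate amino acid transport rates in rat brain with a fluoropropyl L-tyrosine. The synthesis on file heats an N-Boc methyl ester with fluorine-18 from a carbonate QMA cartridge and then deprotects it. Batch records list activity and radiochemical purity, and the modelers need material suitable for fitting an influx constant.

1. Switch to the N-trityl tert-butyl ester, which can preserve configuration even with hydroxide. Boc tert-butyl esters racemize partly and Boc methyl esters almost completely, so the fitted constant would blend two enantiomers.
2. Do not count on tosylate elution, because it releases resin-bound base and barely helps the methyl ester.
3. If using tosylate, prerinse with water alone, since bicarbonate raises eluate basicity.
4. Verify each precursor and product, because this ranking is provisional. Using chiral HPLC that separates the racemate, calculate enantiomeric excess as 100 × (S − R)/(S + R).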